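When a process is driven past its best setting, competing effects take over and the useful result declines. Ultraviolet light induces mutations in environmental pseudomonads, for example, but a large dose can reveal fewer mutants than a small one. The probable reason is excessive killing, since only survivors can be counted.

Similarly, diaminopropane links acetoacetate polymers into a network, but a large surplus makes the material soften at a lower temperature. Half-attached linkers probably form rings that join nothing. In either case, answering a weak result with a larger dose leads further astray.

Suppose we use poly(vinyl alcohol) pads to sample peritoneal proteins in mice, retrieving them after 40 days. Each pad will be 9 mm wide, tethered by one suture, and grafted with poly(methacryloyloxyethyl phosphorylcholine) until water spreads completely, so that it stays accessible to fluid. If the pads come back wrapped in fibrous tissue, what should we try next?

The preparation continues until an indicator reaches its limit, which may lie well beyond the point where side effects outweigh benefits. The cases share this pattern, though not a mechanism.

| Case | What is increased | Probable side effect | What suffers |
|---|---|---|---|
| Bacteria | Ultraviolet dose | Killing | Mutant recovery |
| Network | Linker feed | Ring formation | Softening temperature |
| Pad | Chain length | Roughness | Freedom from fibrosis |

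Grafting still more would therefore risk losing further samples to encapsulation.

On this gel, complete wetting suggests overgrowth, and micrometre brushes can provoke far more fibrosis than no coating. A brush of about ten repeat units remains smooth and can prevent encapsulation while barely affecting contact angle. Prepare new pads with 50 mM sacrificial initiator and 500 mM monomer. Confirm phosphorus on the surface and no increase in roughness, then compare capsules and protein recovery with bare pads sutured in the same way.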